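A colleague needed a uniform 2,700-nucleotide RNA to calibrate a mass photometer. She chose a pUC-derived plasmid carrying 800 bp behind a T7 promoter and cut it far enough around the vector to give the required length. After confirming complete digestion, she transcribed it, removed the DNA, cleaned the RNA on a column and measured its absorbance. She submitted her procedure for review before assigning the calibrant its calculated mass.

The procedure needs a different template. Her map places the near edge of the replication origin 1,250 bases after the transcription start, well inside the intended RNA. T7 polymerase can terminate within a pUC origin even though no terminator is marked, so about half her molecules could be short. Complete digestion cannot prevent a stop caused by the sequence. The column will retain both long products, and absorbance cannot tell them apart.

She should add at least 1,450 bp between the promoter and origin, then cut at 2,700 bases, before the origin begins. Alternatively, she can amplify 2,700 bp of origin-free DNA using a forward primer that carries the T7 promoter. Either template must contain just one such promoter.

Before calibrating, she should run DNase-treated RNA from the old and new templates on a denaturing gel. An old product ending within the origin would support this explanation, and the new lane will show whether the replacement has stops of its own. This check matters because the exact stop is unknown, and its strength may depend on orientation and conditions.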